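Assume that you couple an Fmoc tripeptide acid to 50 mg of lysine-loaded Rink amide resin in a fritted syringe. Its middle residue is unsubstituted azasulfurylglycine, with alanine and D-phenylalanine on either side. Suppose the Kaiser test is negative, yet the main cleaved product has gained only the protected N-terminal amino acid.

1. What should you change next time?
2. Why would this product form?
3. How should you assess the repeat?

1. Block the sulfonyl-bound hydrazide nitrogen with Fmoc before activating the acid, and use N-terminal Alloc. All three residues then attach.

2. With that nitrogen unsubstituted, this fragment can leave most chains two residues short. Evidence is limited, and the reason is open. Deprotonation there might initiate the loss, or the fragment might cyclize while an N-terminal amino acid impurity couples instead.

3. Short and complete products both consume the amine, so Kaiser color cannot separate them. Cleave a sample, and continue only if LC-MS confirms intact incorporation.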